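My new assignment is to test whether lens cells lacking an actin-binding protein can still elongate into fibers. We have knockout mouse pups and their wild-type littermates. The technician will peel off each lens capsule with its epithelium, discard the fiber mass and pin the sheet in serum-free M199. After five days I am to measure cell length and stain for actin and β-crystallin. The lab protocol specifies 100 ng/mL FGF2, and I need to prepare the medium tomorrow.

The essential step is to give both genotypes enough FGF2 to induce differentiation, so I will use 100 ng/mL as written. That means adding 10 µL of a 100 µg/mL stock to 10 mL of medium.

I would question that amount if I were keeping intact young adult lenses near normal for a day. Those need only about 1 ng/mL, and higher doses suppress basal protrusions and compress the tips of existing equatorial fibers. But our fiber mass is discarded at dissection. I will have epithelial explants that must make new fibers, and a maintenance dose would leave even the wild type undifferentiated, telling me nothing about the knockout.

I will therefore culture the sheets at 37°C in 5% CO₂, using one FGF2 batch and the same feeding schedule throughout. Each genotype will also have wells without FGF2 as a baseline. On day five, I will confirm that stimulated wild-type cells have elongated and accumulated β-crystallin, then compare the knockout in matching central regions.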